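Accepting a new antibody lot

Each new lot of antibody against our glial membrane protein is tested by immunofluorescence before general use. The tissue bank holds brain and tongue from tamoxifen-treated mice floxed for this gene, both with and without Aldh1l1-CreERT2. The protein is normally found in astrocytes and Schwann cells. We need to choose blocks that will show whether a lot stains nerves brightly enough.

1. Choose Cre-negative tongue as the positive standard. This astrocyte driver can also deplete floxed proteins in tongue nerves, making a good lot look weak.

2. Run old and new lots on adjacent sections, measuring inside S100 outlines so that faint nerves count.

3. Expect dimmer nerves in Cre-positive blocks with either lot, because Schwann cells may have lost the gene.

4. Characterize those blocks by Aldh1l1 and S100 co-staining and comparison with Cre-negative littermates. Evidence on the extent of loss is sparse, so they cannot be presumed fully negative either.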